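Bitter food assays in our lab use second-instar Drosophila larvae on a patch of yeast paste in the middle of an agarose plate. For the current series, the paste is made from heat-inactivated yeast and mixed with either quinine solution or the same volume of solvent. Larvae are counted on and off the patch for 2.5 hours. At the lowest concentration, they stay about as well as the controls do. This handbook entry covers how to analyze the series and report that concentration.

The usual approach is to treat agarose as a neutral floor and read staying as a lack of avoidance. Its flaw appears when live bacteria have to produce the repellent. Stationary-phase Erwinia Ecc15 in yeast drives larvae away on nutrient agar but not on agarose, apparently because it needs the plate's nutrients to resume metabolism. Such patches should rest on nutrient agar before testing, and 30 minutes works.

Here the test substance is quinine, which is added ready-made. Nothing has to produce it, so the ordinary analysis holds.

1. Keep the agarose data and use the same plates for further replicates, because there are no test bacteria to feed.
2. Divide the number of larvae off the patch by the total at each time, so that plates with different numbers are comparable.
3. Compare each concentration with its solvent control, since some larvae wander anyway. Treat plates as the replicates, because larvae in one dish share conditions.
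4. Report no detectable increase in leaving at the lowest concentration within 2.5 hours, with a confidence interval to show how large an effect could have been missed.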